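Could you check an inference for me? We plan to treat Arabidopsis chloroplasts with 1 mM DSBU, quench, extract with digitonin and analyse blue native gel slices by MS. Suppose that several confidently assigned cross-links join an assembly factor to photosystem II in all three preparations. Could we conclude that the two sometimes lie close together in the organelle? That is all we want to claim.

Most people would ask about links forming by chance in the lysate, but you quench before lysis.

More interesting is that you fix the material before dissolving it. Fixation can leave much of a sample insoluble, probably by bonding neighbours into a network. Chloroplasts treated with DSBU do become largely resistant to digitonin, which is why a survey of their large assemblies needs 1% SDS for extraction and SDS in place of Coomassie in the gel run.

For that loss to mislead you, though, your claim would have to rest on an amount or an absence. Yours rests on linked peptides being present. Leaving material in the pellet can hide links, but cannot create them in the supernatant. Your yield may well be poor, and those links would still show that some copies of the factor lie beside photosystem II. Go ahead with digitonin, and draw that conclusion if they appear.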